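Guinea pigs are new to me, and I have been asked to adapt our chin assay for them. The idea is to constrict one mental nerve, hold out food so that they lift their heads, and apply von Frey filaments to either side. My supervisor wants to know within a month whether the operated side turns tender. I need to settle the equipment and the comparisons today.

A quick left-right comparison could have me reporting tenderness on a side that never changed. In fasted, hand-fed male Sprague–Dawley rats, constriction raises the uninjured chin threshold while the injured one stays steady, and thresholds start near or above the paw kit's 15 g limit. Guinea pigs are untested, so I cannot count on those forces or on a steady opposite side.

I will order filaments reaching 40 g, extending further if readings crowd there, and schedule shams and three baselines. I will report tenderness only for an operated-side drop against both references.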